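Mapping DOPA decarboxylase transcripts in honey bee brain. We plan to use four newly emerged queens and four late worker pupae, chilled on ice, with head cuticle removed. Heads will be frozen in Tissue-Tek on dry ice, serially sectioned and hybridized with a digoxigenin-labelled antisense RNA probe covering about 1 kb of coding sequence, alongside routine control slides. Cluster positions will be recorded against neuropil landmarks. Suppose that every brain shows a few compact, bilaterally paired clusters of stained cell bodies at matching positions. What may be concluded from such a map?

Could nonspecific probe binding or detection background mimic clusters? Such staining tends to be diffuse or to follow edges and tracheae, and would hardly select the same few paired groups of cell bodies in eight brains. The routine control slides would also reveal it, so with those blank, the signal can be accepted as specific.

DOPA decarboxylase serves both dopamine and serotonin synthesis, and the stain marks cell bodies without tracing their projections. The map therefore locates reproducible, bilateral clusters expressing the transcript, which are likely dopaminergic or serotonergic neurons, and shows that their arrangement is shared by newly emerged queens and late worker pupae.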